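A yeast geneticist would naturally assume that mutating all six phosphorylation sites in a cluster does at least as much harm as mutating three. Yet the partial mutant can stay stuck in its complex while the full mutant behaves normally, probably because the extra changes loosen its grip.

The most drastic intervention, then, sets no upper limit on the damage from milder ones.

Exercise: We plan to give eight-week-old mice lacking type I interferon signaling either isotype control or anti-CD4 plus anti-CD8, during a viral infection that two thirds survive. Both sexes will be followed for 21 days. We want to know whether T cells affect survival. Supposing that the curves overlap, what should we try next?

Solution: The design jumps from everything present to everything gone. Any harm peculiar to the halfway state is invisible, because no group occupies that state.

The doubly depleted mouse corresponds to the six-site mutant, and nothing corresponds to the three-site one. Moving on to another cell type could leave two large effects undiscovered. Loosened binding explains nothing about mice, however. T cells can injure tissue and restrain each other, but the mechanism here is unknown.

Animals missing both subsets can survive better than animals missing either. Other models show no such reversal, so test for it with the design that is best used from the outset:

- Run isotype, anti-CD4, anti-CD8 and combined groups together. About 25 each can detect a fall to 20% survival.
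- Compare each depletion with control by log-rank test at 0.05/3.
- Weigh daily, sustain depletion, and measure tissue virus on day 21, since survivors may recover or clear virus slowly.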